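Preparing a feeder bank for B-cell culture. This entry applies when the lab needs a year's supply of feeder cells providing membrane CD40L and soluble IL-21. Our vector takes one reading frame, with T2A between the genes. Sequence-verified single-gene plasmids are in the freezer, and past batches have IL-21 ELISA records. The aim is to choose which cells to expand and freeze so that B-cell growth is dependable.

1. Make CD40L–T2A–IL-21 the default. CD40L is type II, and putting it behind a secreted protein risks a bank that releases cytokine but displays almost no ligand. Protecting its C-terminus from the 2A remnant is the lesser concern.
2. Remove the CD40L stop codon and add no leader, because its own signal anchor directs insertion. Leave IL-21 its signal peptide and stop codon, since it needs its own targeting.
3. Clone the reverse order too. The preference rests on slender evidence from a different pair.
4. Transfect each version and the mixed single-gene plasmids with the same total DNA mass, so that the comparison is fair.
5. Around 48 hours later, measure CD40L on unpermeabilized cells by flow cytometry and IL-21 by ELISA. Exclude any design missing either product, because secretion cannot vouch for display.
6. Run a pilot B-cell culture, since expression does not guarantee potency. If growth is poor, immunoblot for unseparated fusion protein.
7. Repeat both expression assays on the expanded cells before freezing, because every later culture depends on this bank.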